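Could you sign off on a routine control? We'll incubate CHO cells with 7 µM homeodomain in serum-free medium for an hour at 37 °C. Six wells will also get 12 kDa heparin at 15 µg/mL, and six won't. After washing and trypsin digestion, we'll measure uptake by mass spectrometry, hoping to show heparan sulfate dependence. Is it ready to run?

The usual objection is that surface-bound protein will count as uptake, but your trypsin step deals with that. My concern is the single, small dose of a decoy that binds many molecules at once. Overloaded decoys can tie their targets into large complexes, which cells may then ingest.

Your chains come to 1.25 µM, with room for only about half the protein at three per chain. The supposedly blocked wells could read highest, making a real dependence look false.

Replace that dose with a pilot at 0, 5, 15, 30, 60 and 120 µg/mL. Scarce long heparin can boost uptake severalfold, probably by aggregate endocytosis, whereas an excess inhibits. Low-dose results differ between labs, so the ratio can't tell you the direction. Check any rise for particles by light scattering, for reversal at 4 °C against chilled protein alone, and for loss with 20-residue heparin. Then spend your replicates on a confirmed inhibitory dose, starting from about 85 µg/mL, or one chain per protein.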